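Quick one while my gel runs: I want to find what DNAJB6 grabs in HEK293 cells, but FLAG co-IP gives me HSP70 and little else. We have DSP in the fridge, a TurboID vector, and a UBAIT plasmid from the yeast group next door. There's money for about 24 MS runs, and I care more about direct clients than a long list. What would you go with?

I'd go with the UBAIT, since it favours direct contacts and captures them covalently. The approach suits transient chaperone clients, though I'd pilot it for DNAJB6. TurboID labels the neighbourhood, and DSP will probably give you more chaperones and DNAJB6 oligomers.

1. Move the cassette into a mammalian vector, ideally inducible, with an N-terminal His or biotin acceptor tag and ubiquitin at the very C terminus. Sequence the ubiquitin and make it K48R if it isn't already. Wild-type ubiquitin can cost some baits nearly all their hits, probably because K48 chains send the fusion and its catch to the proteasome. Choose the isoform deliberately, as DNAJB6a is nuclear and DNAJB6b is also cytosolic.

2. From that K48R construct, make an active trap, a nonconjugating ΔGG control, an H31Q trap and a trap with the S/T-rich region mutated. H31Q disrupts handover to HSP70 and may retain clients, while the S/T mutant should lose aggregation-prone ones.

3. Blot before spending on MS. Induce for about 24 hours at near endogenous levels and look for a ladder above the active fusion that ΔGG lacks.

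4. Start with two to four 15 cm dishes per sample. For His purification, lyse in 8 M urea with 10 to 20 mM chloroacetamide, and keep the washes denaturing to remove noncovalently bound HSP70.

5. Spend two runs on an active versus ΔGG pilot, 16 on four biological replicates of each construct, and keep six in reserve. Prioritise hits enriched over ΔGG and reduced in the S/T mutant, after accounting for bait recovery.

If there is no ladder, try a longer flexible linker, then switch to DSP with your FLAG construct and H31Q. Use 0.5 to 1 mM for 30 minutes at room temperature in PBS, and quench with 20 to 50 mM Tris. Let the bottle warm before opening and dissolve it fresh in dry DMSO. TurboID is better if clients turn out to be too scarce for either method.

Trapping also catches cochaperones, so test whether your best hits become less soluble when you deplete DNAJB6.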